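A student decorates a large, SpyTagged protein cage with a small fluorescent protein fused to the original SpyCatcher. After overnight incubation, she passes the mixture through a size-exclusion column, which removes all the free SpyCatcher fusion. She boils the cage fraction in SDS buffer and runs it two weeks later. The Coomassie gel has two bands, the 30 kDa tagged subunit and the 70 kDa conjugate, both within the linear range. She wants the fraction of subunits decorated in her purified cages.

**Question 1. What should she establish first, before trusting the band intensities?**

She should establish whether both unreacted partners were present in the tube during storage. When they are, coupling can apparently continue after boiling in SDS, possibly because some SpyCatcher refolds. The evidence is limited, but the consequence would be an overestimate, so such samples should be run immediately or their storage checked against a freshly run aliquot.

Here the column removed all the free SpyCatcher fusion before denaturation. Unreacted tagged subunits remain, but they have nothing to react with, because each SpyCatcher already in a conjugate is irreversibly bound to its tag. The two-week wait therefore gives no reason to suspect extra coupling, and she can analyse the gel as usual.

**Question 2. How should she calculate the decorated fraction?**

She should first measure both bands in the same lane and subtract the local background. Next, she divides each intensity by its molecular mass, because Coomassie staining roughly follows protein mass and she wants to count molecules. Finally, she divides the conjugate's value by the sum of the two.

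The fraction is (C/Mc)/(C/Mc + U/Mu), where C and U are the conjugate and unshifted intensities, and Mc and Mu are their masses. In this case it is (C/70)/(C/70 + U/30). If the two bands were equally intense, for example, 30% of the subunits would be decorated. Using the raw intensities would give 50%, because it would count the heavier conjugate too generously.

**Question 3. How should she report the result, and must she repeat the reaction?**

She should report it as an ordinary estimate of the decoration of the purified cages, with the usual allowance for densitometry error and differences in dye binding between proteins. She does not need to call it an upper bound, validate the storage or repeat the reaction. The gel she has answers her question.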